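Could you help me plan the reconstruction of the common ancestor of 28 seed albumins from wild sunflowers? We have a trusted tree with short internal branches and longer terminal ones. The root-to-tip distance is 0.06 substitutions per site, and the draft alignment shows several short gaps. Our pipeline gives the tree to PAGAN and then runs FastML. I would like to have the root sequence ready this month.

Your pipeline is suitable. Supplying a correct guide tree can worsen PAGAN's root reconstruction when a star-like family is both indel-rich and highly diverged, at around one substitution per site from root to tip. Your distance is 0.06. Sequences that close leave little doubt about which residues correspond, and aligners usually perform similarly on them, so go ahead as planned.

1. Check that all 28 sequences are complete and cover the same region. Either keep the signal peptide in all of them or remove it from all, so that annotation differences are not read as deletions.
2. Confirm that the tree's tip labels match the sequence names and that it is rooted where you intend. Note which node is the ancestor you want.
3. Run PAGAN with your trusted tree as the guide. There is no reason to withhold the tree or change programs at this divergence.
4. Look over the alignment. The short gaps should sit between nearly identical flanks. If one sequence has a long stretch that matches poorly, inspect its gene model, correct any error and realign.
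5. Pass the untrimmed alignment and the same tree to FastML. Choose a suitable amino acid substitution model, marginal reconstruction and likelihood-based indel inference. Keeping the gapped columns lets the program decide which segments the ancestor carried.
6. Extract the root sequence with its posterior probabilities. List the runner-up residue wherever support is weak, which is most likely where the earliest lineages differ, and do the same for any uncertain gap.
7. Confirm that the ancestor is similar in length to the modern albumins, and save the alignment, tree, settings and software versions with it.

The computation is small and should fit easily within your schedule.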